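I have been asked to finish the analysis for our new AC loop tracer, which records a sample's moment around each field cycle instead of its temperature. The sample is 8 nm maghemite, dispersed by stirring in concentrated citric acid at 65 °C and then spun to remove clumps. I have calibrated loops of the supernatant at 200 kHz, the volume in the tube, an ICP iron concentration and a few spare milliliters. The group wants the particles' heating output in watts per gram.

Before anything else, I need to measure how much magnetic oxide this supernatant holds, using its spontaneous moment. Warm citric acid etches cores into iron complexes and fragments below about 3 nm. Those survive the spin and count in ICP, but add almost nothing to the loop area. They could easily be half the iron, so dividing by the ICP mass could halve my answer, just as it would with a calorimeter.

I will seal a known volume of the fluid, freeze it at 250 K in the DC magnetometer and sweep to about 5 T. After subtracting the water and holder, I will fit the straight high-field part and extend it to zero field. That intercept is m₀. I cannot just take the 5 T reading, because paramagnetic iron contributes to it.

Next I need micrographs of the treated cores. If they are still 7–8 nm, a bare-core specific magnetization σ of about 50 A·m²/kg is reasonable. A bulk value would shrink the mass and flatter the particles. The oxide concentration is c = m₀/(σ × aliquot volume), which SI inputs give in kg/m³, the same as mg/mL.

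The power P is the frequency times the area of the background-corrected loop of moment against μ₀H. The specific loss power is then P/(c × volume in the tracer), with the mass in grams. Dividing by 0.70 converts it to watts per gram of magnetic iron.

ICP becomes my cross-check, through the magnetic fraction F = 0.70c/(total iron concentration). The same particles dispersed without citrate should give nearly one, or else I must revisit σ and the calibrations. If F is low, I should also see a positive high-field slope and a low-temperature upturn in the field-cooled curve.

My write-up will list σ, F, amplitude and frequency, with an error bar that includes σ, since the answer scales with it.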